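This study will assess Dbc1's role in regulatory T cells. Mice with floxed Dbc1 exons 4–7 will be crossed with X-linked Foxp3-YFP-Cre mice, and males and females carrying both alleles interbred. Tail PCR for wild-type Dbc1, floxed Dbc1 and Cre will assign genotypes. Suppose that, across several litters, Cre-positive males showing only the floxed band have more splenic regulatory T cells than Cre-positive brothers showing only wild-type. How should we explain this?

The tail PCR has no assay for the deleted Dbc1 allele, and the breeders carry Cre together with floxed Dbc1. Foxp3-YFP-Cre can recombine susceptible alleles outside regulatory T cells, including in other blood lineages and the germline. Even brief activity leaves a permanent deletion, which will usually remove a primer site and make that allele invisible to this PCR.

A male showing only the floxed band could therefore be floxed/deleted throughout his body, or have extensive mosaic deletion. A brother showing only wild-type could be wild-type/deleted. Matching for Cre controls for the driver itself, but not for unwanted deletion, which depends on inheriting the targeted allele. This matters because Dbc1 loss in conventional T cells, other immune cells or stroma could raise regulatory T cell numbers indirectly, for example through altered IL-2 supply. More litters would simply repeat the ambiguity.

We would therefore read the increase as associated with the targeted Dbc1 allele, without yet attributing it to a role within regulatory T cells. We will add a deletion-specific PCR for breeders and offspring, exclude animals with inherited or widespread deletion, and quantify recombination in sorted regulatory T cells, conventional T cells, B cells, myeloid cells and a non-lymphoid tissue. If the increase persists in males whose deletion is essentially confined to regulatory T cells, we can attribute it to Dbc1 loss in that lineage.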